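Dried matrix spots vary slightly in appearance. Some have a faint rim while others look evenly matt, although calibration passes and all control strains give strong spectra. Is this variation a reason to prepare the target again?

No, there is no need to prepare the target again. A faint rim is a normal result of how the droplet dries and the matrix crystallises. Passing calibration and strong control spectra show that the preparation is working, so go ahead with the run.

If an individual sample gives a weak spectrum or no identification, acquire that spot again, and respot just that sample if it still fails. Keeping the matrix tube capped between uses limits evaporation and helps the spots stay consistent.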